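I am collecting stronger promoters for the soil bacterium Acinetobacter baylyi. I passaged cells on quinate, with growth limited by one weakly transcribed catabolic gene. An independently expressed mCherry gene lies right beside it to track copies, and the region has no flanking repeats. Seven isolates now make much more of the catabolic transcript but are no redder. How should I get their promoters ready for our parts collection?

Isolates like yours arise through regulatory mutation or through duplications that capture the useful gene and omit mCherry. Neither requires repeats, so color cannot tell you whether any promoter improved.

First, take DNA from quinate-grown cells and compare the catabolic gene with a distant single-copy locus by qPCR. With near-perfect efficiencies, copies equal 2^(−ΔΔCt), where ΔΔCt is the isolate's target-minus-reference Ct less the ancestor's. If copies match the fold rise in transcript, amplification explains it. Sequence all seven promoters, and deposit only variants that raise expression when rebuilt in the ancestor.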